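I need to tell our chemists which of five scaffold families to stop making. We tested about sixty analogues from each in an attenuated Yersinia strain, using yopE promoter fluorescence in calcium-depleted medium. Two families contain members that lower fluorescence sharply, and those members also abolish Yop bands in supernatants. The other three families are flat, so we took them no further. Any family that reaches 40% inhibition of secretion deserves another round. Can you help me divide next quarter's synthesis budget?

Hold the budget until you have secretion measurements for every analogue in all five families. Fluorescence drops through feedback that seems to demand a block of around 70%, although that estimate has little evidence behind it. A flat family could therefore meet your 40% criterion, and reanalysing the fluorescence probably would not reveal it.

Measure YopM–β-lactamase released into the supernatant, alongside vehicle and secretion-null controls, and correct for cell density. Eliminate toxic compounds and β-lactamase inhibitors, then verify partial effects on gels. Fund the families that reproducibly reach 40% on those measurements.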